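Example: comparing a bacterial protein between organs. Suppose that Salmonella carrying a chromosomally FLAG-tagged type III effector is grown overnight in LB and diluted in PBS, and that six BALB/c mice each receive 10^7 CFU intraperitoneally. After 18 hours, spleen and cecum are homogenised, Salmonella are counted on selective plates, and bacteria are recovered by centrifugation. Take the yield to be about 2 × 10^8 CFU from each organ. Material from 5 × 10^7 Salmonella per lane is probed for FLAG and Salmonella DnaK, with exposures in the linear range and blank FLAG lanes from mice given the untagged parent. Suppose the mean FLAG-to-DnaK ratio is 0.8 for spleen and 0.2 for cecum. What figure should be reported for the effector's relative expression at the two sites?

Each lane contains material from the same number of Salmonella, and DnaK corrects for remaining differences in loading. The blank lanes from the untagged parent show that the FLAG band is the effector, and the linear exposures mean that the ratios can be compared directly.

Could the signal be protein made in LB and carried into the mouse? The counts put a limit on that. Each animal received 10^7 bacteria, and these two organs alone yield 4 × 10^8, so the population has grown at least 40-fold, which takes five or more doublings. Protein present at injection is divided among the descendants, leaving the average bacterium with at most about 2.5% of its starting amount. Even if the whole inoculum had gone to one organ and none of its protein had been lost, the figure there would be only 5%.

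For leftovers to account for the difference of 0.6 between the organs, the broth culture would need a FLAG-to-DnaK ratio of roughly 12, fifteen times the spleen value, and all of that protein would have to reach the spleen and stay intact inside the bacteria for 18 hours. In reality, the inoculum spreads among the peritoneum, liver and other sites, some of it is killed, and effector is secreted or degraded. Carryover is therefore not a credible explanation, and the bands can be read as protein made during infection.

The comparison is then 0.8 divided by 0.2, which is 4. Because both organs come from each animal, show the six paired values and use them to calculate the confidence interval.

**At 18 hours, the effector's level, normalised to DnaK, is about fourfold higher in Salmonella recovered from the spleen than in those recovered from the cecum.**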